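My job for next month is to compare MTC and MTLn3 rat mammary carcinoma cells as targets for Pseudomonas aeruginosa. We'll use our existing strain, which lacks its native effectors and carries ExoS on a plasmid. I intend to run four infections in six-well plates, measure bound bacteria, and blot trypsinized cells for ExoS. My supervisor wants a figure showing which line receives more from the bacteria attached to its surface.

A band like this comes from whatever trypsin cannot reach, which includes injected ExoS and anything internalized bacteria contain or secrete. These two lines bind about equally but differ several-fold in uptake, and the one that takes up more gives the stronger band. My binding check would miss that.

Internal bacteria may supply the extra protein, or higher Rho/ROCK activity may raise uptake and injection independently. Which applies is unsettled.

So each infection gets parallel chamber slides, starting at 10^7 CFU/ml for 3 hours and matched to the plates as a precaution. I'll stain outside bacteria for lipopolysaccharide, fix, permeabilize and stain every bacterium in another color. Unpermeabilized wells should show only double labeling. Then I'll count bacteria carrying just the later color in about 150 cells per condition, and compare the between-line ratio with the band ratio, without dividing one by the other.

An injection claim would need essentially no internal bacteria, plus matching binding and viability. I don't expect that here, so the figure will show "protease-protected, cell-associated ExoS" beside uptake, with no route assigned.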